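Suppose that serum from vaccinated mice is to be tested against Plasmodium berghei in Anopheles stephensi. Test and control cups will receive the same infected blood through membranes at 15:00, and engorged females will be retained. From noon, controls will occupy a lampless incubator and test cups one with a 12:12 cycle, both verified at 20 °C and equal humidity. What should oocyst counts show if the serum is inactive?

This parasite's sensitivity to warmth is the familiar concern, but both incubators hold the same suitable temperature.

Each treatment nevertheless has a chamber to itself. In any such design, every remaining difference between chambers is scored as a treatment effect, including differences that leave feeding unchanged.

The remaining difference here is illumination. The controls may carry more oocysts, making an inactive serum appear protective. This is a working expectation, since both species and the prolonged darkness lie outside the evidence.

It rests on Anopheles coluzzii, in which darkness from shortly before a daytime feed until the next morning raises P. falciparum prevalence and intensity. The cause is unknown, and matching feeding time and engorgement cannot be relied on to remove the effect. Give both groups one lighting schedule before, during and after the meal, and divide each between the incubators. To test the expectation, split untreated mosquitoes between dark and lit cups in one incubator over several feeds, comparing meal sizes in a subsample.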